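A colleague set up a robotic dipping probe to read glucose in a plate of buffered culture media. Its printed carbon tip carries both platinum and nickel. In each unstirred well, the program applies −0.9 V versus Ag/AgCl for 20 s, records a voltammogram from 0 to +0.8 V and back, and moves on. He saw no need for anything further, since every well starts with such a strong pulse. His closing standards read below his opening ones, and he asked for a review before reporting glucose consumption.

Review: Late wells read low when a probe loses active nickel sites with each measurement. The pulse makes hydroxide at platinum, allowing NiOOH to oxidize glucose, and the resulting gluconate is suspected of staying on the oxidized nickel. Here that loss could be mistaken for consumption by the cells.

The strong pulse does not prevent this decline. It may instead react the bound product further, so a gentler release step has to come first. Reprogram the robot to stay in each well after the voltammogram and apply −0.2 V for 60 s before moving. Do not substitute a wait at 0 or +0.2 V, since these potentials tend to aggravate the loss.

Those settings have limited support across electrode designs. Using a separate tip for each condition, cycle the most concentrated standard with no hold and with several holds near −0.2 V. Select the steadiest by raw current, because a peak ratio can conceal lost sites. Once blanks and spiked medium read correctly, recalibrate and rerun the plate from fresh aliquots.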